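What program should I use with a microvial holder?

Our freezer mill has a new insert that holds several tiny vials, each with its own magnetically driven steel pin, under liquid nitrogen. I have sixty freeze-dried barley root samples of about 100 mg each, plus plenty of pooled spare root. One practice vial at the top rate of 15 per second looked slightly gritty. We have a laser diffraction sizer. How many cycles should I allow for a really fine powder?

Best answer: Settle the rate before counting cycles. A magnetically driven pin can grind worse when driven faster, possibly because the field reverses before the stroke finishes. Size can then stall at roughly double what a moderate rate achieves, however many cycles you add. That explanation is untested and the evidence is narrow, so check with your own insert.

Fill the holder with 100 mg portions of spare root. Do separate runs at 8, 10, 12 and 15 per second, each with 5 minutes of precooling and four 3-minute cycles separated by 1-minute rests.

From each size distribution, calculate D[3,2] = 1/Σ(vᵢ/dᵢ), with vᵢ the volume fraction in the bin of diameter dᵢ. Take the rate with the smallest value, making sure that its 90th-percentile diameter is low too, since that reflects your grit.

Only then try cycles lasting 1 to 5 minutes, and stop where size levels off. Mill new portions at your chosen rate and those on either side before committing the sixty samples. Another vial, load or tissue will need its own comparison.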